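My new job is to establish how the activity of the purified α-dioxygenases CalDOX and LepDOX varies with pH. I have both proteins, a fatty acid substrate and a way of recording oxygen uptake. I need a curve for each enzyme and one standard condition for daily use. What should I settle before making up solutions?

Above all, I need separate buffers, each at 0.1 M: acetate for pH 4–6, Tris–HCl for 7–9 and glycine for 9–10. A single mixture sounds tidier, but Davies universal buffer would erase these enzymes' pH 6–9 plateau and leave me only feeble activity at 7. Nor will I reach for 0.1 M phosphate, where they work far more slowly than in acetate or Tris at identical pH. I'll check the reaction pH, graph the three series individually, and make Tris–HCl at pH 7 our daily condition.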